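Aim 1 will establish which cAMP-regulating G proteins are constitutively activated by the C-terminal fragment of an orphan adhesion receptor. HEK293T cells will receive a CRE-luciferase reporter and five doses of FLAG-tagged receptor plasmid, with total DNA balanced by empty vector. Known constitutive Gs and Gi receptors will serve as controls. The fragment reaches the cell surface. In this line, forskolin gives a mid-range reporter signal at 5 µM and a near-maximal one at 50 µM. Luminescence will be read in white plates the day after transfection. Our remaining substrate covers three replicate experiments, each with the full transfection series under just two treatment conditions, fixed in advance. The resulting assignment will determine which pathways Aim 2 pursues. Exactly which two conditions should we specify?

Your two conditions have to reveal both a rise and a fall in cAMP, and let you attribute each to a G protein. The customary pair would be vehicle to see Gs and forskolin to see Gi. Of your two concentrations, 5 µM leaves room for movement in both directions, whereas 50 µM would hide stimulation and could blunt inhibition.

With constitutive activity, though, there is no ligand to add to otherwise identical wells. You are comparing cells that have spent a day making different amounts of a membrane protein. Empty vector balances the DNA, but not the competition for expression machinery, secretory stress or effects on attachment. Any of these could lower luciferase with increasing dose and look just like Gi. Surface delivery doesn't exclude that, and the Gi control only shows that real inhibition is detectable.

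A vehicle arm might expose general suppression, but basal signal is often low, and genuine Gi activity can reduce it too. That pair could also miss a receptor coupling to both proteins, since Gs stimulation could conceal the inhibition.

Pertussis toxin addresses both problems by uncoupling Gi/o at the same plasmid dose. A decline caused by expression burden should persist, while one caused by Gi/o should lift. Gs should appear as a dose-dependent rise above the mid-range forskolin signal, and dual coupling as a rise that the toxin enlarges. Giving up vehicle may cost some sensitivity to weak Gs activity, but Gs and forskolin reinforce each other at the cyclase, so I expect that cost to be small.

Specify 5 µM forskolin alone and 5 µM forskolin after overnight pertussis toxin at 100 ng/mL, with matched solvent. Normalize each arm to its own empty-vector wells, because the toxin can shift the baseline, and require that it reverses suppression by your Gi control in each experiment. I am fairly confident this is the best use of your substrate. Toxin-sensitive suppression would be strong evidence for Gi/o, while a rise would support Gs somewhat less firmly, because other pathways can also reach CRE.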